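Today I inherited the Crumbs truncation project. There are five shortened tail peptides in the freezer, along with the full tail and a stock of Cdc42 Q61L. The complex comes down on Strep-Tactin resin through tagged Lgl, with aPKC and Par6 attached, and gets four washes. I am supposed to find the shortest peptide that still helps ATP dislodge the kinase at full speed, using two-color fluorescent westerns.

Above all, I need to reload the kinase with Mg-ADP before it sees ATP. The regulators seem to work by hastening ADP's exit, and after my washes most pockets will probably be vacant. ATP by itself would strip roughly four-fifths of the kinase in minutes, even when chilled, so a useless truncation could pass.

I will give the resin 10 µM ADP in Tris-buffered saline with 10 mM MgCl2, try 15 minutes, and leave it in. Once it is at 16 °C, I will take my zero and add 1.4 µM Cdc42, 100 µM GTPγS and 100 µM peptide, with 100 µM ATP right behind. A warm preincubation is out, since the regulators would remove complex themselves. Samples at 2.5, 5, 10 and 15 minutes will give me initial slopes of normalized aPKC/Lgl.

The vacancy is only an inference, so my pilot must show that loading quiets the ATP-only reaction and that the full tail with Cdc42 revives it. Ranking peptides this way is unproven. If they all tie, I will lower the peptide concentration in case it is saturating.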